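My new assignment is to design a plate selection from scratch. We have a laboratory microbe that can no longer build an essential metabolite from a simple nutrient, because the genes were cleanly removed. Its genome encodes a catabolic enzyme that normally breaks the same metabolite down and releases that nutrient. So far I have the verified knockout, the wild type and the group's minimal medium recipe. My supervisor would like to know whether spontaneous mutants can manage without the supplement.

My instinct is to drop the supplement and change nothing else. But the likeliest rescue is that catabolic reaction going in reverse, and pushing it that way could take a great deal of nutrient. At the recipe level, even a mutant making plenty of enzyme might never become visible, and I would wrongly conclude that it never arose.

The key variable in round one is therefore the nutrient's concentration. I will double it stepwise from the recipe value to the most the wild type can bear, spread roughly ten million washed knockout cells at each step, and collect colonies for eight days or longer. Bigger populations can wait until the top concentration has failed, and any negative statement must name the levels I tried.

Could I validate ordinary plates with an engineered bypass strain instead? No, because a finished strain may grow where first-step mutants cannot.

If only concentrated plates yield colonies, I won't yet know whether osmolarity contributed, so I'll run an osmotically matched control. Then I'll delete the catabolic gene and reselect to test my guess.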